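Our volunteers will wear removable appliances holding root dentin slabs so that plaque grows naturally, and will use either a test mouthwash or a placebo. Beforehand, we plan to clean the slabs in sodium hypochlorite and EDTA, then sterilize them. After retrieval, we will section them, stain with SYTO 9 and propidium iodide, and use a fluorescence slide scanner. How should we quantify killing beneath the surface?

Red in such scans can come from both dead cells and dentin eroded during cleaning. Hypochlorite, especially with EDTA, can leave bacteria-free matrix staining red at the surface and dimmer below, as though mouthwash had penetrated. Washing cannot undo this.

Remove hypochlorite from your preparation. Use saline, brief sonically activated 17% EDTA and ultrapure water, then sterilize. Scan unworn, sterile slabs exposed to each mouthwash at your usual settings. If they show negligible red, compare red/(red + green) between groups at equal depths. If background remains inseparable from bacteria, measure killing by culture.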